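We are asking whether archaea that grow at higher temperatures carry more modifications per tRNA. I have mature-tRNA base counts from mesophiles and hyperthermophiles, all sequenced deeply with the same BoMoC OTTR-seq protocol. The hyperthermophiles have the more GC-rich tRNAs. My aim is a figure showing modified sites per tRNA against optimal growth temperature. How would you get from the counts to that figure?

The usual route is to count significant sites above 5% misincorporation, but that could manufacture your trend. Apparently unmodified G and C often exceed that level, so GC-rich species have more opportunities for false calls. Testing each base against its own background is insufficient, because deep sequencing makes its noisier sites significant too.

Within each species, test sites against the 75th percentile rate for their reference base and apply Benjamini–Hochberg correction. For the main figure, count those with adjusted p < 0.05 and **a rate over 10% at G/C or over 5% at A/U**. Remove recurring shadow signals near strong modifications or in short repeats, then average over comparable, well-covered tRNAs.

Plot the weaker significant sites separately as moderate-confidence candidates. If the temperature relationship appears only when you add weak G/C sites, it may reflect composition. These cutoffs are rules of thumb, so verify that they clear most of each species' background on per-base plots.

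Label the axis "detected sites per tRNA", since ribose methylations, pseudouridine and dihydrouridine are mostly missed.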